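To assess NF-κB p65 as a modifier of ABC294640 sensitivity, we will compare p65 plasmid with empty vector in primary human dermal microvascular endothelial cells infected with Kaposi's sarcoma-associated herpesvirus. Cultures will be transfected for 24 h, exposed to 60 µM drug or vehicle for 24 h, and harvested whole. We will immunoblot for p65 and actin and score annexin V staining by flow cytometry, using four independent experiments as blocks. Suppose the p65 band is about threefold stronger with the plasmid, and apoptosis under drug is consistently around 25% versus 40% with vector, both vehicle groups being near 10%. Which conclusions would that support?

Let's start with what each instrument sees. The blot reports average p65 abundance, while annexin V reports the fraction of cells with accessible phosphatidylserine. If we subtract the vehicle baseline, the drug adds about 30 percentage points of death with vector and 15 with p65. If extra p65 did nothing, we would expect both drug groups near 40%.

We might worry that primary endothelial cells transfect poorly, since a threefold band could come from a minority of strongly expressing cells. But untransfected cells pull the two groups together, so low uptake would hide protection rather than create it. Halving drug-induced death requires roughly half of the susceptible cells to be protected, either directly or through factors secreted by their neighbours. That is substantial but plausible, and a consistent difference across four blocks shows that delivery was sufficient for a detectable effect. Uptake limits what we can say about protection per cell, but leaves the comparison intact.

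Could something else lower the annexin signal? We would have to lose about a fifth of the total cells, all of them dying, from the p65 samples alone to turn 40% into 25%. Harvesting whole cultures makes that unlikely. Transfection stress and handling are shared with the empty vector, and the matching 10% baselines argue against a difference in starting health.

We can therefore conclude that p65 overexpression partially protects these infected endothelial cells from apoptosis induced by 60 µM ABC294640 over 24 h, lowering it by about 15 points, or half of the drug-induced increase. That supports p65 as a modifier of sensitivity. It fits with the drug acting partly through suppression of NF-κB, but does not establish this, because p65 could supply a parallel survival signal. Nor does it show that protection is specific to infected cells or that the remaining death is independent of p65.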